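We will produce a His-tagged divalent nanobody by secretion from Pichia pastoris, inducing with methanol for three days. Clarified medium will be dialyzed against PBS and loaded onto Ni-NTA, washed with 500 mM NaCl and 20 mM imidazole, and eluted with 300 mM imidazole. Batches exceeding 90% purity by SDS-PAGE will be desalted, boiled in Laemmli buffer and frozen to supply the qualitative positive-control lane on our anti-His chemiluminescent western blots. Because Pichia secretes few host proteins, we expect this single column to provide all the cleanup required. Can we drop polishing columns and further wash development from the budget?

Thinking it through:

The product only has to give a recognisable anti-His band, so I'm judging the purification against that use. Pichia medium can interfere with nickel binding through low pH and small competing components, but dialysis into PBS deals with both. Three days in methanol may release some host protein through lysis, although the salt and imidazole wash and the 90% purity gate should keep that minor.

Could something else produce the control band? Host proteins can bind nickel through scattered histidines, but those are generally poor targets for an anti-His antibody, and a trace contaminant is unlikely to rival the dominant tagged protein at its expected size. Secreted mannans could pass unnoticed on a protein-stained gel, so 90% may overstate the true purity. That would matter for cell assays or injection, but I see little way for them to disturb a western lane loaded with nanograms of protein.

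Conversely, could the nanobody be present yet invisible on the blot? Proteases can clip off the tag, but molecules that lose it in culture should mostly flow through the column. Cleavage between the two domains could leave a tagged half-size fragment, which the gel would reveal if abundant and which would only add a faint lower band otherwise. Boiling in Laemmli buffer and freezing leave little opportunity for further digestion. Glycosylation might shift or broaden the band without removing the epitope, and folding, aggregation and binding activity hardly matter once the sample is denatured.

None of these gives me a reason to pay for more cleanup. I'm confident that the single Ni-NTA column is sufficient for a qualitative positive control, so yes, drop the polishing columns and further wash development and proceed as planned.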